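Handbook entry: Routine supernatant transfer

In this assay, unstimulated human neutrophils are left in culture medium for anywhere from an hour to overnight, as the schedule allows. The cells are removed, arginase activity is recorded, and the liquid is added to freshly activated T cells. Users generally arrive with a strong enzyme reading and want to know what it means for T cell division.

Every one of these harvests falls within the first day, when enhancement is the likely result despite strong arginase readings. A small stimulant enters the medium in minutes, but suppression through arginine loss requires about two to three days of conditioning.

1. Schedule harvests at 30 minutes and 24, 48 and 72 hours, so that you bracket the reversal.
2. Seed 0.25 to 5 million neutrophils/ml, since thin cultures may never turn suppressive.
3. Start matched cultures with 1 mM nor-NOHA. These reveal the stimulation, and their difference from untreated cultures reveals arginase's share.
4. Assay arginine on collection and after T cell growth, because enzyme capacity does not tell you what remains.
5. Follow 48 hours of activation with a 16-hour thymidine pulse. Normalize to donor-matched activated medium wells, with inhibitor-only and arginine-free wells as checks.
6. Validate rises by dye dilution and falls by adding 1 mM arginine, which should push proliferation past control.

Treat the timing as provisional, since evidence is limited, and test complete serum because dialyzed serum may exaggerate the boost.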